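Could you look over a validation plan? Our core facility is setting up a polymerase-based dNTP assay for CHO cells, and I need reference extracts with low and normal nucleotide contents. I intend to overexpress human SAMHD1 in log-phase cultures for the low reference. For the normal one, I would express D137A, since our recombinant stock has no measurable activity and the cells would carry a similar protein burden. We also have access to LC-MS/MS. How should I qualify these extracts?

Make the normal reference with D207N instead. That substitution disables catalysis itself, whereas D137A impairs allosteric activation. Regulatory mutants can look dead as recombinant proteins and still consume dNTPs when abundant in cells. Your supposedly normal extract could therefore be partly depleted, making a sound assay appear to read low.

1. Prepare small batches with empty vector, wild type, D207N and D137A, repeating the transfections on separate days. Blot to confirm comparable expression.

2. Quantify each dNTP by LC-MS/MS, and compute R = (empty vector − mutant) / (empty vector − wild type), with an interval across batches.

3. Accept D207N as the normal reference if R is close to zero and wild type clearly lowers the pool.

4. Anticipate a D137A value between zero and one, but assign it no target until you have measured it.

5. Run the same extracts through your polymerase assay, and check that the order agrees.

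Support for this partial activity is thin, and not every group sees it. Let those small batches tell you whether it occurs in hamster cells before you scale up.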